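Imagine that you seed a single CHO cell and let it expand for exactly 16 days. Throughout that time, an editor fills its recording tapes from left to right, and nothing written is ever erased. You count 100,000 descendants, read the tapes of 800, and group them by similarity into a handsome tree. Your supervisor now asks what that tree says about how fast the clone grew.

Notice that the tree came from clustering, so some cells are almost certainly misplaced. Freeze its shape, ask an editing model for new branch lengths, and your growth rate can more than double. We suspect that false relatives, sharing hardly any leading edits, pull their common ancestors back toward seeding.

So let the model rearrange the tree while dating it. Use SciPhy, set the origin to 16 days, and allow per-tape rates and unequal insertion probabilities. If you can't spare a week or two, take an order-aware UPGMA tree, multiply each branch by 16 over the root height, and fit birth-death-sampling with the times locked. That assumes steady, unsaturated editing and leaves tree uncertainty out of your interval.

Either way, estimate the sampling fraction. Plugging in 0.008 can itself distort growth, so do that only for comparison. Report birth minus death, r, with its interval.

This advice rests on limited evidence, so ask two questions of your answer. Is exp(16r) close to 100,000? And could CHO cells really double every ln(2)/r days?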